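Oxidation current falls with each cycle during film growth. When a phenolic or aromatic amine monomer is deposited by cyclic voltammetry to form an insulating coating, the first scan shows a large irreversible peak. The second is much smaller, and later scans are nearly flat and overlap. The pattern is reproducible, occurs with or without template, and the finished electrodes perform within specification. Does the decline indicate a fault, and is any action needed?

No, the decline is normal and no action is needed. It is the expected sign of an insulating film limiting its own growth.

On the first scan, monomer oxidises freely at the clean surface, and the resulting radicals couple and deposit as polymer, which is why the peak is large and irreversible. That layer keeps fresh monomer from the electrode, so later scans shrink and overlap as growth stops. Seeing the same pattern with and without template shows that the template is not preventing film formation.

Keep the current procedure, and save a typical trace with its first peak current and total charge as a batch reference. A future run would deserve a look if the first peak were unusually small, suggesting a dirty electrode or degraded monomer, or if the current stopped falling, suggesting incomplete coverage.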